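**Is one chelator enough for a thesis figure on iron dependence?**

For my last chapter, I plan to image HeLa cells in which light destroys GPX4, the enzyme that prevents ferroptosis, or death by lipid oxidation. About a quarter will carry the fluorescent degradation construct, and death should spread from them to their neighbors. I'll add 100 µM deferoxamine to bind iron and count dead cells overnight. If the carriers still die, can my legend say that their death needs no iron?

No. In this HeLa system, 100 µM deferoxamine curbs spread without saving carriers, while the membrane-permeable iron chelator 2,2′-bipyridyl at 100 µM saves both groups. Your legend could therefore deny a real iron requirement.

Labs get differing results, so run both chelators at 100 µM beside a solvent control, with and without light, keeping DMSO at 0.1% everywhere. Mark carriers before illuminating, since their fluorescence gets destroyed too, and score them apart from neighbors. If only bipyridyl rescues carriers, confirm that GPX4 still disappears in its presence, then build the figure around bipyridyl.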